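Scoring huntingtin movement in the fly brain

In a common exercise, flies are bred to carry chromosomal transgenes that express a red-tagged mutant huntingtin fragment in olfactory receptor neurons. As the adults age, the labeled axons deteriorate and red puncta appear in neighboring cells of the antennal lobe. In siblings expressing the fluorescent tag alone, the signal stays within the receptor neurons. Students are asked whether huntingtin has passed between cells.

Had an AAV delivered the gene, particles escaping from dying axons could have transduced neighboring cells, and a clean tag-only control would offer no reassurance. These flies inherited their transgenes, so no vector exists to escape, and standard scoring applies.

Confirm that the driver is silent in the recipient cells. Collect confocal stacks at fixed settings, count puncta inside recipients while blind to genotype, and compare per-fly counts with age-matched siblings. An excess that grows with age supports movement of huntingtin between cells.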